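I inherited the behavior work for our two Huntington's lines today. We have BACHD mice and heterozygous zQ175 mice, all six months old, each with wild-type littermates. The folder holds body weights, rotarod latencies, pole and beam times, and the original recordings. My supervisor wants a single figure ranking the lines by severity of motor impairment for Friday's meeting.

My first thought was to rank them by seconds lost relative to littermates, but that assumes disease always adds time. At this age I should expect zQ175 mice to descend slowly and BACHD mice to descend quickly. BACHD mice can outpace controls on pole and beam from 2 to 12 months while doing poorly on the rotarod, and young N171-82Q mice can be similarly quick on the pole. My ranking could make an impaired line look healthier than normal.

I will therefore write down a prediction for each line and task at this age, and keep the tests two-sided. Then I will count slides, falls and beam slips in the recordings and plot them against time. I will also compare controlled descents alone, listing exclusions by genotype. Any statement about severity will rest on errors and rotarod performance.

These expected directions come from a single lab, and others do not all agree. I need to check each line against its own littermates before I trust them here.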